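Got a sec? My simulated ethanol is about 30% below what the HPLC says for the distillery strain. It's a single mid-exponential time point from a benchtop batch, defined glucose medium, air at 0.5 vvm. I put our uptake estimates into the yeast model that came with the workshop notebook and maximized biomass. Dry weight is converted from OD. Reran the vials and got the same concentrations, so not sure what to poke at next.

My best bet is that the model is respiring too much. Real yeast ferments in excess glucose even with air, whereas ordinary FBA uses all the oxygen you allow, and teaching models often leave that unlimited. Check the simulated oxygen uptake and cap it at your measured value, or scan from 1 to 8 mmol/gDW/h. If growth was too high and falls into line as ethanol rises, you've probably found it. If growth stays too high and the model is Yeast 6 or 7, set the bounds of r_1117 to (0, 0) and see whether ethanol recovers. This unsupported mitochondrial aspartate transport allows a loop that inflates growth at high glucose-to-oxygen ratios.

Next comes an underestimated glucose uptake, especially with a borrowed OD conversion. Divide ethanol formed by glucose consumed, which bypasses biomass entirely. Around 0.35 to 0.45 g/g is typical. If the model matches your yield but misses the rate, look at the rate calculation and weigh washed, dried cells to get your own OD factor.

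The single time point could also mislead you. Ethanol carried over with the inoculum or a stock solution counts as product unless you subtract it, and starting glucose may differ from the recipe. A yield above 0.51 g/g would give that away. Stripping by the air lowers measured ethanol, so it can't explain this gap.

If those checks don't settle it, run another batch with a time-zero sample and four or five exponential points. Plot glucose and ethanol in mmol/L against biomass in g/L, then multiply each slope by the growth rate to get fluxes in the model's units.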